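Switching mature mouse megakaryocytes to serum-free medium

In at least some cultures of mature mouse megakaryocytes, more cells form proplatelets within 24 hours in serum-free medium than in medium with serum. This holds for both marrow and fetal liver cells that have been matured with thrombopoietin and enriched on a density gradient. Keeping them in serum for the assay, as is usual, can therefore cost you proplatelet-forming cells. Results differ between labs, so plan on switching, but check the gain in your own cultures before making it routine.

Mature the cells in DMEM with serum and 50 ng/mL thrombopoietin. Allow 72 or 96 hours for fetal liver cells, or 72 hours with added hirudin for lineage-depleted marrow cells. Enrich the megakaryocytes on a gradient, and then culture them for 24 hours with the serum left out. Switching immediately after enrichment works, although it is not known to be better than other timings.

Marrow cells reportedly need hirudin to form proplatelets under usual conditions, but serum-free medium increases formation even without it. You can omit it after maturation, though whether keeping it adds a further gain is unproven.

Marrow cells in serum-free medium also make more proplatelet tips, of smaller diameter, so allow for this if you measure morphology. A higher yield of functional platelets is unproven.

The likely explanation for the gain is arrest in the G1 phase of the cell cycle, although removal of an inhibitor in serum, such as thrombin, could also account for it. The switch is the same either way.

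To check, split an enriched preparation between your usual medium (with hirudin for marrow) and serum-free medium, matching cell density and thrombopoietin. At 24 hours, count proplatelet-bearing and total live megakaryocytes, because loss of round cells alone can inflate the percentage. Use three independent preparations. If both the number and percentage forming proplatelets rise with acceptable viability, adopt the switch. Otherwise, keep your usual medium.

The benefit is unproven in human megakaryocytes and across serum lots, so run the same comparison when you change either species or lot.

If your experiment requires serum, treat mouse marrow cells with 50 nM palbociclib, a CDK4/6 inhibitor, for 24 hours. This increases proplatelet formation over a DMSO control, and it is also the first thing to try if the switch fails. Where your check confirms the gain, make serum-free medium your standard for the 24-hour assay.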